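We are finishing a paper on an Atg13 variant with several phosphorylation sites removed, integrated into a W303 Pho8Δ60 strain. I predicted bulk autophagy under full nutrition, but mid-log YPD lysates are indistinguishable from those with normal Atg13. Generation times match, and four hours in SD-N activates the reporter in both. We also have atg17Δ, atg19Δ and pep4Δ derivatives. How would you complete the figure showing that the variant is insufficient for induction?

Hold that claim until you have a hydroxyurea panel. Proliferating cells continually thin out activated Pho8Δ60 while background persists, so matching generation times can still conceal an active variant. SD-N largely stops proliferation and therefore cannot validate your YPD negative.

1. Bring triplicate overnight log-phase cultures of both strains to OD600 0.3 at 30 °C, including a synthetic-medium set, and save starting samples.
2. Mix nine volumes of culture with one of fresh 2 M hydroxyurea in matching medium. Maintain untreated portions in log phase.
3. Check that growth slows, and assay 15–20 OD units at four and eight hours, normalizing to protein.

If only the variant accumulates activity, use your deletions to confirm that it needs Atg17 but not Atg19. Show that Sch9 Thr737 stays phosphorylated, and examine untreated pep4Δ cells for autophagic bodies by electron microscopy. These checks matter because the precedent is a single hyperactive allele.

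If wild type rises too, drug stress clouds the result. If neither rises, your insufficiency claim becomes considerably stronger.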